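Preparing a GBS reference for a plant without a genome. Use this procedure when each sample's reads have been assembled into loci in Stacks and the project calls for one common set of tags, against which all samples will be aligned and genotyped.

1. Combine all consensus sequences, labelled by sample, into an artificial FASTQ. The labels let you count presence later.
2. Merge them using ustacks with -m 1. The customary cstacks misses shared tags in some plant datasets, occasionally the majority, and gives no warning.
3. Require 50% or 70% sample presence, to exclude sparsely shared tags.
4. Run all-against-all blastn and keep one tag per group with at least 98% identity, because near-copies conceal SNPs.
5. Align reads to this reduced set.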